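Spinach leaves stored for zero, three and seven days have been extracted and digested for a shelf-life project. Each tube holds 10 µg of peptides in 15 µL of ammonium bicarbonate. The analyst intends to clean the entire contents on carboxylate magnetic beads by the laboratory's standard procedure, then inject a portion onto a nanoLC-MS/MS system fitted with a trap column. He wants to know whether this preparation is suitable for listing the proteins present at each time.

The peptide recovered equals the input minus what is left behind, so the fraction lost to surfaces is the adsorbed mass divided by the input. Because surfaces hold a limited amount, that fraction grows as samples shrink.

At roughly 10–250 ng, this justifies adding 0.01–0.1% mixed-length polyethylene glycol before the beads, which can more than cancel the loss when a trap is used. SDS serves poorly there, since 5% is tolerable at 250 ng but 1% removes around three quarters of identifications at 10 ng.

These tubes contain 10 µg, forty times the top of that range. A carrier should bring no extra identifications, so the standard procedure is right.

Add 6 µL washed beads at 50 µg/µL. The resulting 21 µL needs nineteen volumes of acetonitrile, or 399 µL, to reach 95%. Mix, leave five minutes, collect magnetically for two and discard the supernatant. Give two 500 µL acetonitrile washes and two 54 µL elutions in 2% acetonitrile. Clarify the pooled eluates at 20,000 × g for ten minutes, concentrate, acidify and inject the usual portion.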